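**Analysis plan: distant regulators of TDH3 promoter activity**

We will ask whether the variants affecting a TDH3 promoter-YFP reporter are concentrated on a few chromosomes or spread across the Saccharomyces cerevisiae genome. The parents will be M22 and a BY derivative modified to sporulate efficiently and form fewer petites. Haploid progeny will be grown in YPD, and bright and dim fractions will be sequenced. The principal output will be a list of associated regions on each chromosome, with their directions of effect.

**Design.** The primary population will undergo three meioses. In this system, that yields considerably more loci than a single meiosis, and two further sorts do not repair the shortfall. Repeated sorting amplifies signals and can add loci of small effect, but leaves most peak positions and signs unchanged. A single-meiosis map could therefore make control of the reporter look more concentrated than it is. Because results differ among laboratories, a single-meiosis population will be analyzed in parallel.

**Populations.** Hybrids will be sporulated on potassium acetate to at least 50%. Asci will be digested with 200 µL of 0.3 mg/mL 100T zymolyase for one hour, washed, and vortexed in water for two minutes. Spores adhering to the tube will be rinsed gently and released by 10 seconds of sonication in 0.02% Triton-X. After a comparison sample is reserved, the remainder will be mated overnight on YPD and carried through a second and third meiosis without trait selection.

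**Sorting.** More than one million haploids of a single mating type will be collected per population. Within the middle 80% by size, 100,000 cells will be taken from each 5% tail of size-corrected fluorescence. A random sort will ignore fluorescence. If time remains, every tail pool will be re-sorted twice in its original direction, each time after 20 hours of growth.

**Peak calling.** Pools will be sequenced to similar depth, and peaks called from allele-frequency differences between bright and dim cells. The random sort will be used to set the same false discovery rate for both populations. Peaks will be reported as regions, since each reflects the net effect of linked alleles.

**Decision.** We expect clearly more peaks after three meioses. Absent that gain, remaining resources will fund single-meiosis replicates. Otherwise, the chromosome summary and all follow-up crosses will use three meioses.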